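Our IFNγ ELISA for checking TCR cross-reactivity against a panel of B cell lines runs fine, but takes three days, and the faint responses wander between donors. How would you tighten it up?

I'd switch to a precoated IFNγ ELISpot, which is more sensitive for faint responses and reads out the next day. Start with 10,000 and 50,000 TCR-positive cells against 50,000 targets, in triplicate, for 18 to 20 hours.

- Equalize the TCR-positive fraction with untransduced cells, and rest effectors overnight without IL-2.
- Run each donor's mock-transduced cells against every line, since alloreactivity and EBV memory could explain the wandering.
- Include targets alone, a cognate peptide titration and one frozen reference batch of effectors.
- Pursue hits that exceed twice mock in multiple donors, confirming with HLA blocking.
- Before clearing a CD8-derived TCR, add a five-hour CD107a assay, since weak recognition can trigger degranulation with little cytokine. It may not beat ELISpot, so compare them on your peptide titration.

If you keep the ELISA, precoated plates and overnight coculture in 100 to 150 µL cut it to two days. If background dominates, overnight CD137 staining lets you compare transduced and untransduced cells within each well.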